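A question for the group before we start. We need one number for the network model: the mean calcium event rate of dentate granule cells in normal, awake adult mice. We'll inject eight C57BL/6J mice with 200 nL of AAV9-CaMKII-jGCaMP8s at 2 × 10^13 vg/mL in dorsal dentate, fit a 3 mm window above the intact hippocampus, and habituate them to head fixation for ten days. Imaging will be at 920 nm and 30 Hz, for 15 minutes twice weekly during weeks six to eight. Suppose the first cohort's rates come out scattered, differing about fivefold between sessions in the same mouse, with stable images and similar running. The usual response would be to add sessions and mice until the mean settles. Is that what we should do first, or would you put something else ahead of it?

Let's ask what more sessions would buy us. They would help if we were sampling noisily around a normal rate. Granule cells fire sparsely, so counting noise is a candidate, but if a session yields even a hundred events, an assumed figure we can check, that noise is around ten percent, or somewhat more with bursting. It would hardly give fivefold swings. Stable images argue against drift or a clouding window, and similar running removes the most obvious behavioural cause. Arousal could still contribute, though ten days of habituation should have reduced it.

Now, we could average until the error bar was tiny and still hand the modellers the wrong number, because we have never established that these mice remain normal. We are putting 4 × 10^9 vector genomes into a small, seizure-prone circuit and expressing a calcium-binding protein strongly for six to eight weeks. Heavy viral expression can injure dentate cells and disturb excitability, and the window adds its own insult. Intermittent epileptiform activity, with suppression afterwards, could move rates up and down within one mouse while the images and running looked fine. That is a risk, not a diagnosis, but more mice prepared identically would all share it.

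Could our movies settle it? Field-wide synchronous events or travelling waves would be telling, and looking costs nothing. But we watch for only half an hour a week, so clean movies would not exclude a seizure an hour before a session. We need a measure that covers the gaps and does not depend on the indicator.

So we should hold off on expanding and first record several days of continuous video EEG from a few of these mice, alongside a few with the same window and a vehicle injection. Discharges confined to the injected animals would send us to a much lower dose, discharges in both would implicate the surgery, and clean records would make further sampling reasonable. I am confident this is the right order, though far from certain that we will find seizures.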